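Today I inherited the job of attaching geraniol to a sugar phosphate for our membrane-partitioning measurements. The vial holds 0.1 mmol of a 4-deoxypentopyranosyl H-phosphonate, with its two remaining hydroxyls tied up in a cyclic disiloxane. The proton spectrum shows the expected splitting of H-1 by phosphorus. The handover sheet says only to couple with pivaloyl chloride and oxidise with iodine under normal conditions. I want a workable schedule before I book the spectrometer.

Normal conditions would mean pyridine, and that worries me. This sugar is reactive, and activation puts a good leaving group on its anomeric carbon. Surrounded by pyridine, a large share could end up as the N-glycosyl pyridinium salt. My main decision is therefore to use hindered 2,6-lutidine throughout. I cannot tell which stage would do the damage, so the iodine solution must be free of pyridine too.

On Monday I will co-evaporate the salt with toluene and pump on it overnight.

On Tuesday I will dissolve it in 1 mL of dry lutidine, add 0.5 mmol of geraniol, stir for ten minutes and introduce 0.25 mmol of pivaloyl chloride dropwise at room temperature. I am choosing plenty of alcohol, little activator and little solvent because allylic alcohols can give substantial pivaloyl by-products. Coupling needs around 22 hours, so I will book ³¹P NMR slots for that afternoon and the next morning. Leaving it beyond completion risks opening the disiloxane.

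On Wednesday, once an aliquot shows completion, I will chill the flask to 0 °C and give it an hour with 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water. Thiosulfate in triethylammonium bicarbonate buffer will stop the oxidation. After extracting with chloroform, I will run silica columns as needed in 0–10% methanol/chloroform with 1% triethylamine, then wash with buffer to secure the triethylammonium salt.

The product should resonate near −2 ppm in CDCl₃, with H-1 retaining a 6–7.5 Hz phosphorus coupling. Leftover pivaloyl species near −5 and −9 ppm can go by gel filtration after deprotection, and any disiloxane-opened diester is worth keeping because I will desilylate anyway.

A simple alcohol would give about 40%, but for a terpenol I should budget on 25–45%. I am extrapolating from a different sugar, so my own spectra must confirm that the conditions transfer.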